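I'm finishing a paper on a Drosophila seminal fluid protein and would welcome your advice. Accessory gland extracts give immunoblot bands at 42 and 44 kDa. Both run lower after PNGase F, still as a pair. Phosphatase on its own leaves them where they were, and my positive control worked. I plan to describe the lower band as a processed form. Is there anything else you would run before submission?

Calling it processed now could mislabel a phosphorylation difference. On an N-glycosylated protein, even active phosphatase sometimes changes nothing visible until the glycans are gone.

Denature one extract without phosphatase inhibitors, add nonionic detergent, and digest with PNGase F, then phosphatase. Run matched mock and single digests alongside. If the pair remains with PNGase F but fuses with both enzymes, keeping its total intensity, phosphorylation is likely. Nobody knows how common this is, so check directly. Otherwise, write only that phosphatase left the glycosylated protein's mobility unchanged.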